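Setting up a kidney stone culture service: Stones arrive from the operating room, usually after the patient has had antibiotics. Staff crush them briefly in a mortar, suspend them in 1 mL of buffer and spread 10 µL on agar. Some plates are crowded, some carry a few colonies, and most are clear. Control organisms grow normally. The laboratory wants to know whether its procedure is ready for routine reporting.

These results arise from two steps: crushing frees some of the surviving organisms, and plating samples just 1% of the suspension. A single colony therefore means 100 colony-forming units per mL. Heavily colonized stones usually grow regardless, but a lightly colonized one can read negative if its cells stay inside the grit. Control organisms cannot reveal this because they never had to escape a stone.

The remedy is to replace brief grinding with bead beating. Put a weighed fragment, metal beads and 1 mL of sterile buffer in a reinforced tube. Run one 15-second cycle at about 8,000 rpm, adjusting on spare material to the shortest run that makes a slurry. The improved release appears to outweigh any killing. Spread 10 µL each on blood and MacConkey agar, incubate for 48–72 hours at 37°C in 5% carbon dioxide, and identify even scant growth. Include a processing blank.

Brief grinding may overlook about one positive stone in four. That estimate is provisional and thorough grinding might do better, so verify it on randomized fragments of matching mass.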